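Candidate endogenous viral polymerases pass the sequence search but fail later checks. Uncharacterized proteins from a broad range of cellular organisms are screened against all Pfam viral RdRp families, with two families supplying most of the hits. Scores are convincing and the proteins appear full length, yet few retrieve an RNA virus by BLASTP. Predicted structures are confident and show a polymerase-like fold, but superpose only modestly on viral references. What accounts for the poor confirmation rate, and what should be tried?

Most of these are probably reverse transcriptases (RTs), especially if your two families are PF05919 (mitovirus RdRp) and PF00680 (viral RdRp). Their source alignments have included RT relatives, such as group II intron maturases, so the profiles can recognize RTs as well as RdRps. Group II introns, retrons and retrotransposons are abundant enough in cellular genomes to swamp the real hits. RTs share the polymerase palm fold, so confident structure predictions support the fold without establishing viral origin.

Start with those two families, since your Pfam release may differ:

- Read their Pfam entries and inspect the taxonomic distributions. Large numbers of bacterial or organellar members are a warning, although plant mitochondria carry real mitovirus insertions. Build a tree from each source alignment, using members of known function to identify RdRp and RT groups.
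- Search about 20 hits from each against all of Pfam and with HHpred, then run their structures through Foldseek against the whole PDB. Better matches to RTs or other cellular enzymes would largely settle it.
- Check which part of the profile aligns. Hits should span catalytic motifs A, B and C, since a strong score can also come from an accessory region or repeat. RTs have equivalent motifs, so can pass this check.

If an alignment is mixed, build separate RdRp and RT profiles from its groups, score every hit against both and keep those with a higher RdRp bit score. Leave near ties unresolved, and calibrate the margin on known RdRps, endogenous viral elements and RTs withheld from profile building. If it is clean, skip the split but still use RT and other offending profiles as competitors. Gathering thresholds and tighter E-value or coverage cutoffs cannot be trusted to remove proteins that a profile was trained to recognize. Drop remaining hits with a strong RT BLAST match or an RT-like Palmscan core. Assess the other families separately, as their confirmation rate may be much better.

A minority could be real but too divergent for BLASTP, or have their viral matches buried beneath similar uncharacterized host proteins. Search these against a virus-only database and with RdRp-Scan or Palmscan, then build trees including viral RdRps and RTs. Require at least two kinds of support from sequence, motifs, structure or phylogeny. For survivors, establish integration through host flanks and spanning DNA reads, because transcriptome-derived proteins may come from active infections.

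Real endogenous elements are often broken by stops and frameshifts and missing from protein annotations, so a translated search of the genomes may find more than this screen of intact proteins.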